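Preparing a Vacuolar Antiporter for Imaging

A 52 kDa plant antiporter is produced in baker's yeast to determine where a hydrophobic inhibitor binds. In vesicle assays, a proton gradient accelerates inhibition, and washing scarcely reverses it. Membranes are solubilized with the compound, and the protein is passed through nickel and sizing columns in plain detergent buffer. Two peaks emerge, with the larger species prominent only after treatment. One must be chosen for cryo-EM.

Neither peak can be presumed to hold inhibitor. Wash resistance in energized vesicles does not guarantee binding in an extract or retention on columns. The purified protein may nevertheless bind, because a gradient can accelerate a reaction without being required for it.

Make the principal addition after purification. Begin with two hours on ice at 100 µM, keeping compound in excess over protein. Weak ligands instead go in last, at 1–10 mM for an hour on ice, and stay in for freezing.

The larger species need not be an oligomer, as treatment can promote capture of a yeast complex. Examine its color, run a gel, and search mass spectra against the host proteome. A homogeneous complex may be the better choice because it aligns more easily. In that case, dose both early and late, and assess the partner by colocalization, co-immunoprecipitation and comparison with partner-free structures.

These guidelines have a narrow basis, and findings elsewhere are mixed. Verify them by imaging samples with and without the late addition, building only the ligand that density supports.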